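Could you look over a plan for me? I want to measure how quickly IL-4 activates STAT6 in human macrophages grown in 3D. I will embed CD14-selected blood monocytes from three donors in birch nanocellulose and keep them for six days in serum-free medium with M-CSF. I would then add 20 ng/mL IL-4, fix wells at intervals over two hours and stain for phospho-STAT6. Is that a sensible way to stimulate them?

Yes, it is. The choice of gel deserves a second look when cytokines are there only to make cells CD206-positive. Phosphorylated nanocellulose does that by itself in serum-free culture, about as well as M-CSF plus IL-4 on plastic, so it can replace the cytokines for that purpose and cannot be treated as inert. Your question, however, is about the response to IL-4 itself. You have to add IL-4 whatever the scaffold, and CD206 is not your readout.

Grow the cells with M-CSF as planned, using one gel lot throughout. On day six, give half the wells IL-4 and the other half the same volume of vehicle. Fix matched pairs at each time point, directly in the gel, so that a lengthy recovery step does not blur the timing. Remember that your time course includes the time IL-4 takes to diffuse to the cells. Stain all wells together and compare nuclear phospho-STAT6 between stimulated and vehicle wells within each donor. Go ahead with 20 ng/mL IL-4.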